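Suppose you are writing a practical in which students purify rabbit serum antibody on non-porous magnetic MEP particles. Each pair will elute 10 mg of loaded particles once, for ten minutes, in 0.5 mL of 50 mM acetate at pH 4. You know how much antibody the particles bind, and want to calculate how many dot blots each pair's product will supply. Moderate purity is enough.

Dividing bound antibody, B, by the amount per blot, d, wrongly assumes complete release. Each elution removes only a fraction, f, giving fB of product, so blots = fB/d.

At your 20 mg/mL, f is below 0.2 with 50 mM acetate, but near 0.75, at lower purity, with 0.5 M. Values vary between laboratories, so measure f = eluted IgG/B with both pH 4 buffers beforehand, using an antibody-specific assay. If 50 mM supplies too few blots, have students elute twice with 0.5 mL of 0.5 M, and budget from that pooled yield.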